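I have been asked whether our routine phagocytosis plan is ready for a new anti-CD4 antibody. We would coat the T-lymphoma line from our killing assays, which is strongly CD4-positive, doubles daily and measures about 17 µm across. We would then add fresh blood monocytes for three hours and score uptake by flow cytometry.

This target earned its place in a test that needs only contact, and now it must be enclosed. A cell can grip something too big to swallow, so good recognition may yield no uptake. Our line is larger than a monocyte, and I suspect it could make a working antibody look useless.

HIV-infected CEM-NKr cells can give no measurable uptake by monocytes where smaller primary CD4+ T cells work, probably because of size. Labs report mixed results, and our line is untested, so I need a pilot before calling this ready.

I will make primary CD4+ T cells the default and run the line beside them, using 30,000 targets and 90,000 monocytes per well, with an isotype control for each. Surface CD3 staining should expose attached primary targets, and imaging will check both. The line stays only if it shows specific internalization too.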